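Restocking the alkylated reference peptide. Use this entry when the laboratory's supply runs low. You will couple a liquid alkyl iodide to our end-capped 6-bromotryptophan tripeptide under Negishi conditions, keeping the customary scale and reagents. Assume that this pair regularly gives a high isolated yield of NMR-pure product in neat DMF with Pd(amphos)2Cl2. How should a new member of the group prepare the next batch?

The high isolated yield from this exact pair in DMF settles the choice of solvent. Trouble arises with end-capped bromotryptophan pentapeptides that dissolve poorly in DMF. They often give little product, and methionine-free ones couple better with DMSO present. Whether DMSO helps by dissolving peptide or by changing the metal chemistry, this tripeptide already couples well without it, so the usual procedure applies.

1. Stir 16 g of zinc in 100 mL of 2% HCl for about 4 minutes. The acid strips the oxide coating and exposes metal that can react with the iodide.

2. Wash the zinc quickly with water, ethanol, acetone and dry ether, in that order. This removes the acid and then the water.

3. Vacuum-dry it at 100 °C for 1 hour and store it under inert gas. Redry it for 30 minutes before use, because moisture destroys organozinc reagents.

4. Dissolve the tripeptide (1.0 equivalent) in anhydrous DMF and degas it with argon for 30 minutes. This drives out oxygen, which harms both the organozinc and the active catalyst.

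5. Hold zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%) under argon for 10 minutes to displace air from the vessel.

6. Add DMF, the alkyl iodide (4.0 equivalents) and then the peptide solution. The organozinc forms in the same vessel, so it needs no separate transfer.

7. Purge for 5 minutes, seal, and stir vigorously at 40 °C for 24–48 hours. Strong stirring keeps the zinc suspended and in contact with the iodide.

8. Cool and centrifuge the mixture so that solids stay off the column. Purify the supernatant by reversed-phase HPLC and record the routine NMR spectrum to establish identity and purity.

Make the next batch in neat DMF at the customary scale, and add the purified product to the reference stock.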